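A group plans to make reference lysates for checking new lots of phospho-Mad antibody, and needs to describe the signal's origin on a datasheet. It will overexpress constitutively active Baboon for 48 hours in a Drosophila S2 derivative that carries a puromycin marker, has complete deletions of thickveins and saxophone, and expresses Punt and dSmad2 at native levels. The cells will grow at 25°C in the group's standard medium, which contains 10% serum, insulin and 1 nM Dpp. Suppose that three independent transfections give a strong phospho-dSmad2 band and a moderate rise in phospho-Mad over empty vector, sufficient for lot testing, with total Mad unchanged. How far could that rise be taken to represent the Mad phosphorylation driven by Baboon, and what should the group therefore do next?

Our first worry would be that Mad is normally phosphorylated by BMP receptors, and we have Dpp in the medium. Over 48 hours, Baboon might increase ligand production or sensitise the cells to it. But that route needs Thickveins or Saxophone, and both are completely deleted. Baboon is the fly's only remaining type I receptor, and Punt works by activating a type I partner, so Dpp has no independent receptor route to Mad.

Could serum or insulin be responsible? Both are present in the empty-vector control, as is the puromycin marker, and growth factor pathways chiefly affect the Smad linker rather than the C-terminal serines that the usual antibody recognises. Unchanged total Mad excludes a simple increase in substrate, and three independent transfections make a chance result unlikely.

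Overexpression may well push Baboon towards a substrate it normally uses sparingly. That limits what we could say about native signalling, but does no harm to a reference lysate. Nor do we need to prove direct phosphorylation to call the signal Baboon-driven.

What the deletions cannot settle is the identity of the band. Mad and dSmad2 are fairly close in size and have similar phosphorylated tails, so strong dSmad2 activation creates a risk of cross-reaction. We have no evidence that this is happening, but it would matter in a material used to approve antibody lots.

We can therefore attribute essentially all of a true rise in phospho-Mad to Baboon, with high confidence. We should go ahead with the lysates, checking once that Mad RNAi removes the induced band while phospho-dSmad2 persists, which we can reasonably expect. The datasheet can then describe the signal as Mad phosphorylation induced by overexpressed, constitutively active Baboon in cells lacking Thickveins and Saxophone.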